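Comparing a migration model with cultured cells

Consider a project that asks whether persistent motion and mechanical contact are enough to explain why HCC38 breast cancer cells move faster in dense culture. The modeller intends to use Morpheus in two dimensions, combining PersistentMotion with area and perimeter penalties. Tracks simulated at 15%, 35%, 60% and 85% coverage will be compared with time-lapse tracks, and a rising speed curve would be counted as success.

The curve will rise, but that does not establish the mechanism. In this model, the direction of the trend depends on whether each cell's pixels must remain joined. Speed increases with coverage when they need not, and decreases when they must.

Before interpreting the rise, therefore, add ConnectivityConstraint and simulate all four coverages again with every other parameter untouched. Verify that an isolated cell still travels. Only a speed-up that withstands this change should be carried forward for explanation.

Persistence provides a second comparison. After removing equilibration, fit φ·exp(−τ/τp) to the directional autocorrelation at lags τ greater than zero, where φ is an amplitude and τp is the persistence time, and inspect the fit. HCC38 cells gain persistence as well as speed with density, whereas unconstrained PersistentMotion cells gain only speed. Adding the constraint does not produce a match either.

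The modeller should present both curves and describe the lost speed-up as dependent on the connectivity setting. To reproduce both HCC38 trends qualitatively, the next step is a suitably parameterised pseudopod model with both pulling and tip adhesion.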